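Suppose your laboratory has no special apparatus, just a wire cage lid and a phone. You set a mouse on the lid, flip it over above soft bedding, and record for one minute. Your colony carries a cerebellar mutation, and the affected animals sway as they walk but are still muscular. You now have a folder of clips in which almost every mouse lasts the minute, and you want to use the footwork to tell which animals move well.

A mouse swinging by its front paws may well be your best performer. Capable climbers can apparently afford to give up support, while unsteady ones keep their back feet planted and halt briefly. Mark each swing as a mistake, and you may rank them backwards. So, with identities hidden, count hindlimb releases as tentatively favourable, apart from slips that cause falls. Then count and time halts of about a second or longer as unfavourable. The evidence is slim, so confirm within each genotype that your swingers also cross a beam more cleanly.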